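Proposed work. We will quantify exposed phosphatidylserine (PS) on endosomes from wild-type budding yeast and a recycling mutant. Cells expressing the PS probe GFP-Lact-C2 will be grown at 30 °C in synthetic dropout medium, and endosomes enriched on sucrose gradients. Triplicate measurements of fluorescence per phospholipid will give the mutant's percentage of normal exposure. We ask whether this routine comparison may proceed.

Reviewer's comment. Everything that co-purifies is credited to one source, so any passengers will inflate the estimate. Pelleted protein can similarly suggest virus-like particles where none are seen, probably because membrane debris sediments too. Here, fluorescence unconnected with PS could make badly depleted endosomes look nearly normal.

I can only suspect this for endosomes. On secretory vesicles, however, an unexplained background varies with medium and, by one rough estimate, supplies two-thirds of the wild-type signal in synthetic medium. Losing a third of the fluorescence could then mean losing all exposed PS.

Before proceeding, add PS-free cho1Δ cells expressing the probe, with identical medium and 1 mM ethanolamine for all strains. Confirm that they yield a comparable endosome fraction, then subtract their fluorescence per phospholipid from both values before calculating percentages.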